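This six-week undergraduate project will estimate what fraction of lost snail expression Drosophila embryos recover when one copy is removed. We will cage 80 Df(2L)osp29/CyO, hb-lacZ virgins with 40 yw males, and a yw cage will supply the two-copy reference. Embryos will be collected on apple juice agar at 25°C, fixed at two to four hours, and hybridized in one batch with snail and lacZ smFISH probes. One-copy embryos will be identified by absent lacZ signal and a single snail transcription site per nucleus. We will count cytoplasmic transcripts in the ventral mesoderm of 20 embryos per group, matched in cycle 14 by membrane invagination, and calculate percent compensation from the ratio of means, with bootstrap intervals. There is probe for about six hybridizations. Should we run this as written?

The genotyping looks sound. The hb-lacZ reporter should be readable in cycle 14, and counting snail sites guards against a failed lacZ stain. Bursting can hide an allele in one nucleus, but hardly across the mesoderm. Membrane invagination controls for stage, and one hybridization limits batch effects. Half the progeny should carry the deficiency, so finding 20 is realistic.

The deficiency, however, removes many genes besides snail, and in your cross it is carried by the mothers. At two to four hours, embryos still depend heavily on maternal products, including the Dorsal system that activates snail. Your groups therefore differ both in snail copy number and in the genotype that built the egg. This part of chromosome 2 contains maternally important genes, including vasa, Cyclin E and the dosage-sensitive Bicaudal C, with cactus nearby. Whichever the breakpoints include, those mothers also carry CyO and a different background from yw. I cannot say that snail output will shift, but neither staging nor bootstrapping would separate such a shift from compensation.

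Would a modest effect matter? If R is the ratio of one-copy to two-copy means, the recovered fraction is 2R minus 1. An illustrative true ratio of 0.75 means 50% recovery, while a 10% maternal reduction makes it 0.675, or 35%. That is worth avoiding.

The lacZ-positive siblings would match the mothers, but their second snail allele sits on the balancer, and both groups would still come from potentially abnormal eggs. Reversing the cross gives every embryo a yw mother, preserves your genotyping because the reporter is expressed zygotically, and uses no extra probe. Neighboring genes remain halved in the embryo, an ordinary limitation of using a deficiency.

I am confident the change is worthwhile. Cage 80 yw virgins with 40 Df(2L)osp29/CyO, hb-lacZ males, and run the rest as written.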